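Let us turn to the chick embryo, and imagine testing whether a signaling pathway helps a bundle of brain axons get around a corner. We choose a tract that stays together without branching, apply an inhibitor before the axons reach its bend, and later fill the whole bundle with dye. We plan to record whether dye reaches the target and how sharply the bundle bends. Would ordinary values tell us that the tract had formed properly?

Think about which axons provide those values. Both come from the ones that made it around the corner, and any that stopped there may go unnoticed. We know this happens in the optic tract of Xenopus laevis. Disrupt signaling, and many axons can halt at the turn while others reach the target, leaving the onward tract about half as wide.

For our chick tract, that gives us something to check. We take the greatest width past the bend and divide it by the width straight across the bend. Before relying on that number in a new species, we establish in control embryos that the edges and landmarks are reproducible and the ratio is steady. Then we compare treated and solvent groups blind, keeping every good fill, especially those whose targets look innervated.

Look at the numerator and denominator separately, because axons that spread out change widths too. A smaller numerator with endings at the bend suggests a stall, and older embryos will show whether the axons catch up. So we put the width check into our plan before calling this tract normal.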